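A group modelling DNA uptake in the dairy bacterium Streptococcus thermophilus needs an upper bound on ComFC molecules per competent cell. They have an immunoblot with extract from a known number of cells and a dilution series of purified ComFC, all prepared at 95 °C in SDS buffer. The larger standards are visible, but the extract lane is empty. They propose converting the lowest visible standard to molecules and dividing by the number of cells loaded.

Every lane was heated, and ComFC is membrane-associated. Boiling can erase its signal despite its small, globular fold.

Write the extract signal as S = k × f × n × C. Here k is signal per molecule, f is the fraction still detectable after preparation, n is copies per cell and C is cells loaded. A blank means S is below a threshold T, so:

n < T / (k × f × C).

The proposed calculation assumes that f is the same in extract and standard. If heating drives the extract's f toward zero, a blank sets no useful bound. A loading control cannot help, because it has its own f.

Splitting one extract holds n and C constant, which isolates the effect of heat. Therefore, sonicate wild-type and deletion cells on ice with protease inhibitors and add reducing Laemmli buffer. Blot equal aliquots together after either 10–15 minutes at room temperature or 5 minutes at 95 °C. This check is needed because evidence is sparse and homologues may differ.

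Quantify using the treatment with the strongest band absent from the mutant, calibrating with purified protein spiked into identically treated deletion extract. If both are blank, check unboiled membranes and derive the bound from unboiled spikes.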